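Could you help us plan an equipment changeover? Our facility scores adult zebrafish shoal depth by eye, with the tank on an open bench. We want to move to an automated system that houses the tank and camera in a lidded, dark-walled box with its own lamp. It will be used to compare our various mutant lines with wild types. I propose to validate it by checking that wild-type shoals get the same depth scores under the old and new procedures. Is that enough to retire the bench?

No, the validation has to include each mutant line. Wild types show no evident response to enclosure, yet it weakens or abolishes the bottom-dwelling of nrxn2 mutants, perhaps by relieving anxiety, and reveals surface-dwelling in nrxn1 mutants. Your check could therefore pass while the phenotypes changed. Find out whether your lines and box behave this way as follows.

1. Run each line and its wild types on the bench and in the box, with the same tank filled to the same mark. Begin with roughly four shoals of ten per genotype per setting, counterbalancing the order if you reuse fish.
2. After five minutes of acclimatisation, take ten minutes of side-view video.
3. Score top, middle and bottom thirds by one procedure in both places, so that scoring differences cannot masquerade as behaviour.
4. Report both mutant-minus-wild-type gaps and the change between them, with confidence intervals based on shoals.

Keep the bench in service, and move a line to box-only recording once you have excluded a meaningful change in its gap.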